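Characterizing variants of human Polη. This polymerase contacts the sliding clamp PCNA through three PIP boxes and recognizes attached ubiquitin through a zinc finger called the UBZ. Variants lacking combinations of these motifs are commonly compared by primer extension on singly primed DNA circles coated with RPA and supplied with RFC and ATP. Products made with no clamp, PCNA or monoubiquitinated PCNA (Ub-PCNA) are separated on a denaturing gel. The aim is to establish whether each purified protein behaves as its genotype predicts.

A variant that cannot bind the clamp can still be affected by it. Polη without any PIP box extends less with either clamp than with none, probably because the loaded ring restricts access to the primer end. Its UBZ offers no rescue, since that requires at least one PIP box. Criteria that call for indifference to PCNA, or partial recovery with Ub-PCNA, will therefore condemn correctly made protein.

Begin by listing the surviving motifs and predicting each response relative to the no-clamp reaction.

| Surviving motifs | PCNA | Ub-PCNA |
|---|---|---|
| All | Higher | Higher still |
| All PIP boxes, no UBZ | Higher | Same as with PCNA |
| PIP1 or PIP3, with UBZ | Barely higher | Higher |
| PIP2 with UBZ | Lower | Slightly higher |
| UBZ alone | Lower | Lower |

Next, assemble reactions containing 1.3 nM template, 360 nM RPA, 10 nM RFC, 20 nM clamp trimer where required and 1 nM polymerase. Include ATP, dNTPs, 50 mM NaCl and 10 mM magnesium chloride, and allow 10 minutes at 30°C. The no-clamp products must be plentiful enough to reveal a loss.

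Choose one product length and calculate, for every lane, the signal beyond that length divided by total primer signal. Express each clamp result as a multiple of that protein's no-clamp result.

Finally, assess catalysis only from the no-clamp lane, using a reference preparation, and confirm loading by the stimulation of wild type. A triple PIP mutant is acceptable when basal activity is normal and both multiples are less than one. A flat response calls for checks of loading and saturation, whereas a rise suggests the wrong protein or a contaminating polymerase. A reaction lacking RFC tests whether inhibition requires loading.

Support for these patterns is limited to qualitative gels, so derive tolerances from repeated assays of verified material. Other protein ratios or linear templates may behave differently, and the results do not directly predict function in cells.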